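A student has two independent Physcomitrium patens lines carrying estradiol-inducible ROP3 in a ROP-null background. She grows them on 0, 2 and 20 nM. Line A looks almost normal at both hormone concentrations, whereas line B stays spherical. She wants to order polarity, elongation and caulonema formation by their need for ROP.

**Which doses should A receive next?**
Try 0, 0.02, 0.07, 0.2, 0.4, 0.6, 0.9 and 5 nM, plus 1 µM. Her series may have skipped subnanomolar states lying twofold apart. These starting values are provisional, so recentre as necessary.

**Has A plateaued, and has B failed?**
She cannot tell without 1 µM, which some lines require. Wherever it boosts expression or rescue, she should titrate between 1 nM and 1 µM.

**What defines each threshold?**
The phenotype's first appearance does. Low doses may look identical by RT-qPCR, and maximal expression can fall short of total wild-type ROP.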